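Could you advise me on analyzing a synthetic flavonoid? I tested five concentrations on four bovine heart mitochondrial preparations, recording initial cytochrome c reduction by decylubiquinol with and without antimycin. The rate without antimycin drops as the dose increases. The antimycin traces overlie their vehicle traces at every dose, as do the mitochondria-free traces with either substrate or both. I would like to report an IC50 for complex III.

Go ahead with ordinary subtraction. Flavonoids can mislead when they transfer electrons themselves, lifting the antimycin-insensitive rate so that calculated activity drops under an unchanged total. Your antimycin and mitochondria-free traces do not respond to dose, so the loss comes from the total and supports inhibition.

Subtract each antimycin rate from its paired total, and express the result as a percentage of that preparation's vehicle. Fit a concentration-response curve for each preparation. Provided your doses span half inhibition, report the geometric mean IC50 with its confidence interval across the four preparations.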